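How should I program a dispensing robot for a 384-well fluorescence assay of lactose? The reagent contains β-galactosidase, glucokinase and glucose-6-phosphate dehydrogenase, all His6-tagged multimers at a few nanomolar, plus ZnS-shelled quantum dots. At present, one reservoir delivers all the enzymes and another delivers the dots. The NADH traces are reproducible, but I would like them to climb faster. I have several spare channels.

A shared enzyme reservoir is convenient but can sacrifice flux. These proteins cross-link dots rapidly, so dispensing order probably sets their neighbors. Dispense dots first, then galactosidase, kinase and dehydrogenase, mixing gently and pausing 10 minutes after each enzyme. Avoid the reverse sequence, which tends to be slowest. For a possible further gain, deliver one third of the dots ahead of each enzyme, with the same pauses. Experience differs among labs, so check both programs against premixed and dotless wells in triplicate, unshaken, with equal enzyme concentrations and final incubations.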